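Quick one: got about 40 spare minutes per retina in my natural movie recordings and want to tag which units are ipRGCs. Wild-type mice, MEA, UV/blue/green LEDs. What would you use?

I'd use synaptic blockers and long blue steps after the movies. Wash in 50 µM L-AP4, 20 µM NBQX and 50 µM D-AP5 for 20 minutes in darkness, and confirm that fast responses to a dim flash are gone. Then give 30 s steps at roughly 10^13, 10^14 and again 10^14 photons/cm²/s, five minutes apart.

Tag units whose firing builds slowly and outlasts the light. Record continuously and sort everything together so identities carry over, watching for spikes that shrink during strong responses. You may miss most non-M1 cells.

If you can find another 30 minutes, or drugs aren't an option, interleave cone-matched, rod-saturating steps of high and low melanopsin excitation before any blockers (ten each, 10 s, 80 s apart). Extra late firing without an onset difference marks putative ipRGCs. Accept cells passing either test. Results vary, and matching is harder in wild types, so check against a melanopsin knockout.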